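How much of a signal belongs to the material underneath it? In mapping where proteins bind RNA, researchers crosslink the two and catch the complexes on nitrocellulose. Yet some membranes give an RNA signal without any crosslinking. Why they retain free RNA remains unknown.

Microscopists face something similar when counting contacts between microtubules and cell particles on a plastic film. Incompletely blocked film holds microtubules with no particles present, so some apparent partnerships are accidents. The mechanisms may differ, but both backings retain material that the experimenter expects to wash away.

**Exercise**

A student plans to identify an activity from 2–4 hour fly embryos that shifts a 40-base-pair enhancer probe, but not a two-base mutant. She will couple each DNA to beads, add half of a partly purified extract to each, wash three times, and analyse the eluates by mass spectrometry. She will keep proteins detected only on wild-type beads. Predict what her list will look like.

**Solution**

She is reading everything left on a backing as meaningful. Given enough area, however, individually trivial attractions hold a substantial load. Her DNA-coated beads stand where the membrane and film stood, and nonspecific proteins stand for the stray RNA and microtubules. Her list is liable to be long, with nothing outstanding.

There is a further difficulty. In the other assays, a control helps to estimate background, whereas hers is used to veto names. Since some real factor sticks to mutant beads, the correct name may be vetoed.

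She needs to preclear both samples and empty the control of factor, which crossing accomplishes together. After an hour's cold incubation, she should keep the supernatants, putting the one from mutant beads on fresh wild-type beads and the one from wild-type beads on fresh mutant beads. After a second incubation and identical washes, she should elute with salt steps up to 1 M KCl. Support comes from just one factor, so she must confirm that only the wild-type eluate is active. She can then submit that fraction and its control, and rank the remaining candidates by spectral counts and distinct peptides.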